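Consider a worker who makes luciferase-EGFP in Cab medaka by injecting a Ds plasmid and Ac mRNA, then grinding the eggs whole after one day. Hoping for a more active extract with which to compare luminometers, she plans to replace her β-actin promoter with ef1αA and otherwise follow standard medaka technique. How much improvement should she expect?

She should expect little, because these promoters perform alike after the customary cytoplasmic injection. The benefit appears in the yolk, where ef1αA gives roughly three and a half times its cytoplasmic activity per unit protein, at slightly lower survival. The β-actin plasmid gains nothing there.

She should therefore change the site too, placing 2–4 nL of 10 ng/µL ef1αA plasmid and 100 ng/µL Ac mRNA in the yolk of one-cell eggs. Using a few split clutches with uninjected controls, she can compare net activity per injected egg and keep the yolk if it beats the cytoplasm.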